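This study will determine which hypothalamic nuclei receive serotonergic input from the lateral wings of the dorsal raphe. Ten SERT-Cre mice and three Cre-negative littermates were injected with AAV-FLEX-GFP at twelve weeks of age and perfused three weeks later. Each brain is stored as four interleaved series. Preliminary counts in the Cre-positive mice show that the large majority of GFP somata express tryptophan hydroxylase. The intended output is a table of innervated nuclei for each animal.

**Inclusion rule.** A nucleus will enter the table only when its GFP axons are shown to carry serotonin transporter (SERT) or serotonin. FLEX vectors permit some Cre-independent expression, and a few non-serotonergic neurons projecting to one nucleus could mimic a target while barely affecting soma counts. We provisionally allow for 1–10% stray ascending axons. Because that range is borrowed largely from lox-stop-lox vectors, we will measure specificity directly.

**Screening.** Series one will undergo nickel-DAB staining for GFP. Nuclei with convoluted, varicose fibers will become candidates. Straight, smooth fibers will be classed as passing axons.

**Labeling.** Series two, spanning raphe and hypothalamus, will spend 48 hours at 4°C with antibodies against GFP (chicken, 1:1,000), SERT (goat, 1:5,000) and serotonin (rabbit, 1:5,000) in PBS, 0.2% gelatin and 0.25% Triton. Donkey secondaries with distinct spectra will follow at 1:200 for two hours at room temperature. Concentrations will be tuned to resolve fine serotonergic processes.

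**Scoring.** All candidates will be imaged as confocal stacks (63×/1.4, pinhole of one Airy unit). Colabeling will require either marker to share the GFP fiber's course through sequential planes. Isolated intersections will not count. For every nucleus in every mouse, we will calculate:

Specificity = colabeled GFP axon length ÷ total GFP axon length.

Remaining fibers will be reported separately as unconfirmed, as faint staining does not exclude serotonergic identity.

**Controls.** Staining will be judged from GFP-negative serotonin axons lying close by at matching depth. The same nuclei will be inspected in the Cre-negative littermates, but clean controls will not exempt any field from scoring.

**Source.** Attribution to the lateral wings will depend on the position of GFP somata, since varicosity shape is an unreliable guide to origin. If labeling spans subnuclei, additional mice will receive 10–25 nl about 200 µm off target to confine it, accepting that more will be too weakly labeled to use.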